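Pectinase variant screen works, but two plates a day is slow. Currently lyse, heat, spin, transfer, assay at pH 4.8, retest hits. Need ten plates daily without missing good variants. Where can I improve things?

I'd first try dropping the spin and transfer by running lysis, heating and assay in one plate, then process plates in staggered batches. Time one run beforehand, since the slowest step decides what is worth changing.

Grow cultures in deep-well plates with autoinduction medium and keep glycerol replicas. Put 10 to 20 µL of culture into a PCR plate, lyse with lysozyme and a freeze-thaw, and apply your usual heat step. Add substrate in 100 mM acetate to hold pH 4.8, using a 96-channel pipette if you can borrow one. Take one endpoint within the linear range. Medium sugars interfere with DNS, so pellet and freeze the cells ahead if that's your readout.

The main risk is lysate precipitating at pH 4.8, trapping enzyme and scattering light. If that adds noise, keep one spin after colour development and read the supernatant, or retain your present clarification and spin four plates at once. Even clarified heated lysate can precipitate in acid, so check once that the parent enzyme stays in the supernatant under assay conditions. If it doesn't, try unheated, affinity-purified enzyme for ranking hits. If most variants are dead, prescreening colonies on pectin agar with ruthenium red saves more work, though halos are too crude for ranking.

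Before switching, run two previously screened plates both ways and confirm that you recover the known hits, including modest ones. Include six parent wells and two empty-vector wells per plate, aiming for parent variation below 15%. Carry forward the top 5 to 10%, and retest them together weekly using your original method.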